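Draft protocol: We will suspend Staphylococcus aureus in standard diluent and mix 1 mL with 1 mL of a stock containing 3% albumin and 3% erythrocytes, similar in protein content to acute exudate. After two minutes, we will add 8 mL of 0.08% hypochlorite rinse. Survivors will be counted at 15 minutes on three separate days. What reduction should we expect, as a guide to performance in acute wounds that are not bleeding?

Comments: This draft lets an artificial environment decide a verdict about a natural one. An organism's resistance depends on its circumstances, so the verdict may not transfer. Wheat that resists the fungal disease bunt outdoors can fail after artificial chilling and greenhouse growth, probably because prolonged cold weakens its defences. Substitutes usually exaggerate susceptibility, but one that shelters more than nature does will reverse the error.

Your mixture happens to be of that second kind, probably because erythrocytes quench too much chlorine. Expect about one log of killing where equally diluted acute exudate allows three or more. You could discard a useful rinse.

Equal protein does not make loads equivalent, since their ingredients matter more. Low albumin alone would overstate killing, so revise as follows.

1. Suspend the inoculum in broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2.
2. Replace your stock with 3 g/L albumin, without erythrocytes.
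3. Keep your volumes, giving 2 g/L peptone and 0.3 g/L albumin, and neutralize at 1, 5 and 15 minutes.
4. Compare with pooled acute exudate if possible, since this closer imitation has had little validation.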